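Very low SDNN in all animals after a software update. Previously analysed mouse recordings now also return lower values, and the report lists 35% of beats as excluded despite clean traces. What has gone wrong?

My best bet is that the update reset or changed the artefact filter, which is now rejecting normal beats. Old recordings giving new answers puts the fault in the analysis, and trimming the longest and shortest RR intervals directly lowers SDNN. Clean mouse traces should lose no more than a few percent.

Open one old file and see which beats are excluded. If the R peaks are correctly marked but exclusions cluster at the peaks and troughs of the tachogram, the filter is too tight. Restore the previous settings, or start with RR limits of about 60 to 200 ms for awake mice and a 20 to 30% allowance around the local median. Check that the units haven't changed.

If R peaks are missed instead, the detector may have reverted to human defaults. Select the mouse preset, set the refractory period to about 40 ms, and check the threshold and sampling rate.

To confirm, analyse a clean, manually checked segment with exclusion switched off. SDNN should return to about its old value. If it stays low, export the intervals and calculate their standard deviation yourself, since detrending or a shorter analysis window also lowers it.

If you can't reproduce the old values, roll back and send the vendor that file. Then reanalyse the whole study with one version and saved settings, keeping copies of the original results.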